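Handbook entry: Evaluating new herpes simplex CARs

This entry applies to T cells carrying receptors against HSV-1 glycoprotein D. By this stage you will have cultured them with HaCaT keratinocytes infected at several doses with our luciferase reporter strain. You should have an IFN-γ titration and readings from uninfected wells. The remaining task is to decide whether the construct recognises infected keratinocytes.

Infected cultures contain glycoprotein D on both cells and free virions, and either may trigger a CAR. Both increase with dose, so the titration cannot tell them apart.

1. Always test purified virions without keratinocytes, since this isolates the particle response. Use 50,000 T cells with zero and 0.5–8 infectious units per cell, and read IFN-γ after 24 hours.
2. Run irrelevant-CAR and non-transduced cells alongside to establish specificity, and anti-CD3/CD28 to confirm responsiveness. Virus-induced secretion limited to the new construct indicates virion recognition.
3. Quantify supernatant genomes by qPCR at each infection dose, so that you can compare matched virion-only wells. Never subtract their signal, as additivity is uncertain.
4. Stain unpermeabilised keratinocytes, because only surface antigen is accessible.
5. Measure lysis, which reports on the targets themselves. Divide supernatant luciferase after six hours of coculture by that from infected wells lacking T cells, and look for an increase over non-transduced controls.
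6. Record infected-cell recognition only when staining and lysis support it, because cytokines alone leave the source open.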